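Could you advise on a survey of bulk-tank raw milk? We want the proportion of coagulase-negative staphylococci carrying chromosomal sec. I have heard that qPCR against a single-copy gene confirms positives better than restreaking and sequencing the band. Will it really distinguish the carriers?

Yes. Trace positives lie a thousand to millions of times below carriers, although their bands sequence correctly and some traces outlast five single-colony passages.

Amplify sec and tufA in duplicate from 100 ng of DNA, including a verified carrier. Require clean negatives and normal tufA. Subtract tufA's threshold cycle from sec's, then subtract the carrier's corresponding difference. Carriers fall within roughly one cycle of zero, a guide rather than a validated cutoff, or come earlier. Exclude isolates about ten or more cycles late or undetectable, and retest intermediates from several colonies. Put only carrier-level isolates in your numerator.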